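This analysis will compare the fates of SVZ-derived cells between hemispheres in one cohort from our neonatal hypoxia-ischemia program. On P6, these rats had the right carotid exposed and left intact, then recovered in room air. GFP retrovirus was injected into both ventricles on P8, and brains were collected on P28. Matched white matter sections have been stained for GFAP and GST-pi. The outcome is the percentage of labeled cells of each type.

Sampling will be equal on both sides. Extra tissue is needed when virus is given shortly after a hypoxic-ischemic insult, which kills dividing progenitors and leaves a smaller labeled total behind the percentages. These rats had neither ligation nor hypoxia, so nothing depleted the infectable cells on either side.

We will therefore score the same number of sections per hemisphere, calculate each fate as a percentage of labeled cells, and compare sides directly with a paired analysis. The animal will be the unit, and differences will be reported with confidence intervals.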